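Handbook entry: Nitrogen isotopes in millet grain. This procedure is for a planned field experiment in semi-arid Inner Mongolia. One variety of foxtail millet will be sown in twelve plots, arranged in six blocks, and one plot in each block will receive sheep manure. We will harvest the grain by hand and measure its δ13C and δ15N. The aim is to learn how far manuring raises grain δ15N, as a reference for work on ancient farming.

1. Identify what is being compared, because this decides whether plant type matters. In this region, wild annual C4 herbs average about 2‰ higher in leaf δ15N than biennial and perennial C3 herbs, so animals that eat more of them can look as though they ate manured fodder. Results differ between labs, so such diet comparisons require checking the offset locally and subtracting it, scaled by the difference in C4 nitrogen intake. Here every sample is the same crop species, so no C3–C4 correction is needed.

2. Collect ripe grain from several plants near the centre of each plot. This limits edge effects and keeps tissue and maturity consistent.

3. Dry and grind one pooled sample per plot, since the plot is the unit that receives the treatment.

4. Run the samples in random order with reference standards, so that instrument drift cannot imitate a treatment effect.

5. Subtract unmanured from manured δ15N within each block to remove shared soil differences. Report the mean of the six differences, with its confidence interval, as the manuring effect.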